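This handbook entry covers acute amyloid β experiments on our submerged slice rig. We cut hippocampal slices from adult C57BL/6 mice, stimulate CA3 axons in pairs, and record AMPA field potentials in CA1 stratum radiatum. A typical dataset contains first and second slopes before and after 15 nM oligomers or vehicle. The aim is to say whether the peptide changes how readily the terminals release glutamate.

Image release with FM1-43 or pHluorin before concluding that amyloid left it alone. The paired-pulse ratio (PPR) usually drops when release rises, but oligomers may desensitize AMPA receptors ahead of stimulation and push it back up. That account is unreplicated, and labs differ on whether desensitization lowers PPR at all, so verify it on this rig.

1. **Compare evoked imaging signals in oligomers and vehicle.** This is the main test because it needs no postsynaptic receptors. Allow for either direction, since 10–20 nM can enhance release and 400 nM can suppress it.
2. **For supporting recordings, give both groups 100 µM cyclothiazide.** It blocks desensitization but can also alter release and inhibition, so match solvent and exposure time.
3. **Run time-matched slices without cyclothiazide.** The drug can raise, lower or spare PPR, and you must distinguish that from drift.
4. **Wait at least 10 minutes for stable responses.** Look for population spikes, because responses can grow enough to distort measurements.
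5. **Collect baseline pairs at several intervals.** Include 25 and 50 ms, where differences show best.
6. **Apply oligomers or vehicle for 30 minutes and record again.** Keep cyclothiazide present to maintain the block.
7. **Divide mean second slope by mean first slope.** Compare the change between groups. Lower PPR with a larger first response points to more release, and the opposite pattern points to less.
8. **Reverse the drug order in separate slices to probe masking.** With Δ as the change caused by cyclothiazide, test ΔPPR(vehicle) − ΔPPR(oligomers) directly as an interaction. Masking predicts a positive value, with PPR rising in controls while treated slices show little PPR change and greater response growth. Without that control rise, the explanation is unsupported.
9. **Favor imaging if the results conflict.** It is the more direct measure. If you have only an unchanged PPR, write that altered release remains possible.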